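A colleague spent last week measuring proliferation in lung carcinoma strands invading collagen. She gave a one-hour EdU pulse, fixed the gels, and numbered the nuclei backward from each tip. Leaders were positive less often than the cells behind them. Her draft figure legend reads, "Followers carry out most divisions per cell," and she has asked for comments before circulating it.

The legend claims more than EdU shows. Followers may finish replication and move forward in G2, making the tip the most frequent site of division. Two-color FUCCI would blur this by combining S and G2.

At each rank, she should divide the G2 fraction (cytoplasmic cyclin B1, phospho-histone H3 negative) by the EdU fraction. A rise toward the tip suggests drift, especially if EdU-negative G2 cells lie foremost after pulses of 15 to 120 minutes. Not every lab sees this, so she should verify it with live divisions per cell-hour.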